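A fluorescent lipid probe is supposed to show where a lipid lies. In the parasite Toxoplasma, an abundant, tight-binding probe can instead create the vesicle cluster that it lights up, probably by tying up the lipid. Growth remains normal.

Markers can also erase things. Certain multicopy fluorescent markers nearly abolish the premature skin ridges of a nematode timing mutant, possibly by mopping up a regulatory factor, while normal worms look unchanged. Both labels alter their subject and pass the obvious check.

**Exercise**

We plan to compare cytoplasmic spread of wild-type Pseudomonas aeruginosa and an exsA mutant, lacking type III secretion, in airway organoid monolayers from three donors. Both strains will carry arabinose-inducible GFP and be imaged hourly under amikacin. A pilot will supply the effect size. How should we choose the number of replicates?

**Solution**

The calculation rests on a label operating inside the organisms being scored. If it shifts their behaviour, replication only measures the shifted value more precisely.

Induced GFP stands where the lipid probe did, and the bacterial mutant, like the normal worm, has no phenotype to lose. In ordinary cell culture, arabinose induction can lower secretion and spread, pushing wild type towards the mutant. Nobody knows why. If that holds in organoids, the pilot will demand too many replicates or discourage the project.

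Settle the labels first. Compare wild-type spread under inducible GFP and a type III secretion promoter reporter, and check secretion with and without induction. Unless induction preserves both, give wild type the reporter and reserve 1% arabinose for the mutant. Calculate replicates from that design, defining the wild-type outcome as spread among reporter-positive bacteria, since those with secretion switched off are invisible.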